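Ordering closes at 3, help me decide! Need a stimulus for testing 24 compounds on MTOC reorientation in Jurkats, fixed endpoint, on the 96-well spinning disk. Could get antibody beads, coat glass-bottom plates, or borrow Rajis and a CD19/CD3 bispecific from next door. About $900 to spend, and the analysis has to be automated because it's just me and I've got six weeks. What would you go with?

Go with coated glass-bottom plates. Every synapse forms in the same plane, so the readout is simply centrosome height above the glass, which is easy to automate.

- Order about ten #1.5 plates, anti-CD3 (OKT3 or UCHT1), poly-L-lysine, rabbit anti-pericentrin and a secondary if needed. That should roughly fit your budget.
- Coat at 10 µg/ml overnight at 4°C, add 50,000 pretreated cells per well, and fix at 15 minutes.
- Include vehicle, nocodazole and poly-L-lysine-only wells on every plate, and pilot those first.
- Take 0.5 µm z-steps with a whole-cell stain and normalize to cell height, since altered spreading can mimic a hit.

Beads and Rajis both require identifying conjugates, which eats into your six weeks. Jurkats can also readily engulf anti-CD3 beads, so a script could mistake an internalized bead near the MTOC for polarization. Borrow the Rajis afterward to confirm hits at a real cell contact.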